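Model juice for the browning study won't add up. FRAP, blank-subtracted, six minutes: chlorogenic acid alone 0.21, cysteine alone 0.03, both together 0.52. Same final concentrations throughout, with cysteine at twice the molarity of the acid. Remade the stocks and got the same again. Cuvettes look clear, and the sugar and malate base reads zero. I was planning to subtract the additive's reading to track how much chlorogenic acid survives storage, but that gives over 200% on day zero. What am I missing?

Cysteine is almost certainly inflating your chlorogenic acid signal during the assay. In FRAP, a twofold excess of thiol can double a phenol's reading or more, so your 0.52 is unsurprising. Alone, cysteine reduces ferric iron slowly at pH 3.6, hence the 0.03. But when iron oxidises chlorogenic acid to its quinone, cysteine probably reduces it back or adds to it, forming an adduct that can be oxidised again. Cysteine may also be oxidised beyond its disulfide. The exact mechanism is uncertain, but each route would produce extra ferrous iron and more blue colour.

The signals therefore aren't additive, and subtraction can't work. Nor can normalising to day zero, because the enhancement changes as cysteine oxidises in storage, which would look like chlorogenic acid loss.

Here is what I'd do next.

1. Confirm it by holding chlorogenic acid constant and adding 0, 0.5, 1, 2 and 4 equivalents of cysteine, with matching cysteine-only controls. The excess signal should grow with cysteine.
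2. Measure survival by HPLC if you can. Use a C18 column, a gradient of roughly 5 to 40% acetonitrile in 0.1% formic acid over 20 minutes, and detection at 325 nm. Check with an aged sample that the parent separates from its isomers and cysteine adducts.
3. If you must use FRAP, block the thiol first. Add 2.5 moles of mercury(II) acetate per mole of cysteine before the reagent (more causes turbidity). Mercury is highly toxic and needs hazardous-waste disposal. To avoid it, treat an aliquot with a five- to tenfold excess of N-ethylmaleimide over cysteine for about 10 minutes at pH 6.5, then assay promptly. Avoid alkaline conditions, which oxidise and isomerise chlorogenic acid. Either way, treat standards and blanks identically. Your fresh mixture should return to about 0.21, which also confirms the cause.
4. Alternatively, remove cysteine on a conditioned C18 cartridge. Load at about pH 2, wash with acidified water and elute with methanol, checking recovery with a standard.

Even with free cysteine gone, adducts and browning products formed during storage can still reduce iron, so report those FRAP results as remaining reducing capacity. Direct absorbance at 325 nm suffers from similar overlap. For a total that includes cysteine, use CUPRAC, checking that your fresh mixture adds up. Follow browning at 420 nm, and freeze an acidified aliquot at each time point, ideally at −80 °C, so you can send them for HPLC later without repeating the study.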